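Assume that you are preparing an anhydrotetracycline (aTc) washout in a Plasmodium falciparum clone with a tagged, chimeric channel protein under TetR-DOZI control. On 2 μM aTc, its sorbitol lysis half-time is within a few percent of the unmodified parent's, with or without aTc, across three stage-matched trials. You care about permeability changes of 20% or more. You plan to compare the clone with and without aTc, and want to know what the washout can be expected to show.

A two-arm comparison misleads when the engineered line is already impaired on aTc, as can happen with constructs of this kind. This clone matches its parent well within your margin, and aTc does not shift the parent. Proceed with two arms.

1. Split one synchronised culture and wash aTc out of half, so that the arms start alike.
2. Blot both arms, because you need to know how much protein withdrawal removes.
3. Measure inhibitor-free lysis in 280 mM sorbitol at matched stages, since permeability varies with parasite age.
4. Calculate 1/half-time in at least three independent trials, and divide the withdrawn value by the +aTc value. The ratio estimates the fraction of normal permeability that remains.

Either a drop or no change is possible. A clear drop shows that the protein contributes. No change means that this degree of depletion had no detectable effect; the remaining protein may suffice, so a knockout would be the next test. In either case, use the +aTc culture as your reference.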